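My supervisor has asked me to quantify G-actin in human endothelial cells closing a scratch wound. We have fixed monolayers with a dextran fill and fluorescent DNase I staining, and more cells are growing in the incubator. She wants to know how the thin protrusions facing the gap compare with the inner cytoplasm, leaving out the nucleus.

Normalizing to dextran would still leave me counting mitochondria and pointed ends as monomer. I will scratch sister monolayers and permeabilize them before fixing, using 1% Triton X-100 for 3–5 minutes in an isotonic buffer that preserves the cytoskeleton. After identical staining, imaging, and background subtraction, each zone's non-extractable share is its mean DNase I brightness in these sisters divided by that in fixed-first cells, with no dextran term.

If the inner share is bigger, as it appears to be in growth cones, I am probably understating enrichment in protrusions. If the protrusions retain more, their apparent enrichment could be spurious.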